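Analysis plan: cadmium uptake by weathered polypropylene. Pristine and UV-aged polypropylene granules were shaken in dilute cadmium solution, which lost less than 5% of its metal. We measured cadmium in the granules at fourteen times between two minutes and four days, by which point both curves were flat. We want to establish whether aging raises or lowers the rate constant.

We will fit each material's uptake to q = qe − (qe − q0)exp(−kt), estimating the plateau qe, intercept q0 and rate constant k. We will exclude (0,0), although the granules started clean, because q0 represents the rapid uptake that occurs while diffusion layers form inside the polymer. An exponential forced through zero absorbs this burst by inflating k, up to about tenfold, while still looking convincing. The inflation differs between materials and could reverse the apparent effect of aging. Since the free-intercept fit is approximate, we will treat differences under twofold as tentative.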